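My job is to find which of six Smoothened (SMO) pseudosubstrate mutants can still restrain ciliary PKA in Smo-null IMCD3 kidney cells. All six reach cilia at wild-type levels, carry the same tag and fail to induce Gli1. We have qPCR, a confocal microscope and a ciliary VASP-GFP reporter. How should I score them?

Trafficking would be the usual concern, but ciliary levels match. What bothers me is the temptation to let a known downstream failure answer an upstream question. An output can be lost while an earlier readout looks normal, since the two needn't have the same requirements. Scoring by Gli1, I'd call all six unable to restrain PKA and might overlook some that still lower the reporter.

In NIH/3T3 fibroblasts, W622A/R632A/R633A can do just that: no Gli1 induction, but suppressed ciliary phospho-VASP. The cause is unknown and labs disagree, so in kidney cells it's only a suspicion.

I'll test it by staining all six beside that triple mutant, null cells, wild type and A635S, the substrate-like mutant that suppresses less in fibroblasts. I'll start with 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes, adjusting forskolin to an intermediate response. Each mutant gets two scores, phospho-VASP over GFP and Gli1, and I won't take a low signal as proof of normal PKA binding.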